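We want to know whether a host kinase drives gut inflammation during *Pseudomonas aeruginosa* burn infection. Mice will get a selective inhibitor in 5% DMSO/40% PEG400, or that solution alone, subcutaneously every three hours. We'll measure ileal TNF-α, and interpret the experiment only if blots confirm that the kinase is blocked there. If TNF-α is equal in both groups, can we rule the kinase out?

Most reviewers would ask whether the inhibitor reached its target, but your blots cover that.

My concern is that your reference animals also undergo an intervention. When that already suppresses a process, blocking it deliberately has little left to change. Geneticists see this in one Atf4 mouse line, where DNA inserted to permit later gene deletion already abolishes the protein, so deletion appears harmless.

Your solvent could likewise dampen the inflammation beforehand, and you might dismiss a kinase that matters. So no, equal values wouldn't exclude it.

PEG400 at formulation strength inhibits *P. aeruginosa*, and this mixture can lower both organ counts and ileal TNF-α, even injected away from the wound. A matched control can't reveal what has been masked. Make inactivity your first requirement for the vehicle. Try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, check bacterial growth in it, and pilot it against saline in infected mice. It should leave counts and TNF-α nearly unchanged. Then test the kinase with both controls included.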